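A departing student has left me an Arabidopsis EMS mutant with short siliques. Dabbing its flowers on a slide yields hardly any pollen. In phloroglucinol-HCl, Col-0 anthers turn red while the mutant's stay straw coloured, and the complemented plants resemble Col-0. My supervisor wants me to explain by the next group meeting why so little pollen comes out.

An almost empty slide arises when pollen is either trapped or lost before release. A pale anther arises when coniferaldehyde residues are scarce, which can happen with plenty of lignin remaining. My plants could therefore have working walls and aborted pollen, and the transgene could be repairing two separate faults.

I need at least three plants per genotype. I will cut toluidine blue sections through stages 11 to 13, looking for an open septum at 12, an open stomium at 13, and any decline in grain numbers. Alexander staining of intact anthers will separate purple grains with cytoplasm from green, aborted shells. Survivors will get DAPI staining and a germination test.

For lignin, I will image cleared anthers at fixed confocal settings, exciting at 405 nm and collecting at 420–530 nm. Retained endothecium fluorescence would suggest altered composition. The short siliques also call for wild-type pollen on mutant pistils to check female fertility.

I will report failed dehiscence only if opening is absent or late with pollen inside. Normal opening with collapsed grains means abortion. For now, the cause is undetermined.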